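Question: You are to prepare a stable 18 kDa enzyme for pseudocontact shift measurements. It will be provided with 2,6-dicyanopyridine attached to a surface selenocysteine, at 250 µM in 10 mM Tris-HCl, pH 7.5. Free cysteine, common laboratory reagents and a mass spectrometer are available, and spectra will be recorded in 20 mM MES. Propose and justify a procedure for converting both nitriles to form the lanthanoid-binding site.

Model answer: Both buffers on offer have low ionic strength, and the task requires a reagent with charged groups to add twice to a macromolecule. In reactions of this kind the medium may affect the rate, and precedents with differently charged reactants can greatly overstate conversion.

Related cyanopyridine ligations would suggest adding millimolar cysteine directly to the stock. Empirically, however, 10 mM cysteine leaves both nitriles intact overnight without salt, and converts just one with 300 mM NaCl. Salt may act by weakening repulsion, but this remains a hypothesis. The obvious procedure would thus be likely to yield an incomplete chelator, and missing shifts might be wrongly ascribed to the tag's position.

The procedure must provide both salt and a high aminothiol concentration. Dilute the conjugate fivefold to give 50 µM protein in final concentrations of 0.5 M cysteine, 300 mM NaCl and 50 mM Tris-HCl, with 10 mM TCEP to prevent cystine precipitation, all adjusted to pH 7.5. Incubate for 30 minutes at 25 °C. Verify that the supplied conjugate has gained 208 Da, since 104 Da indicates only one condensation, and then exchange into MES.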